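A snail neuron alone in a dish depolarizes by a few millivolts when given a nitric oxide donor. Inside its ganglion it hardly responds, probably because the neighbours already supply a saturating amount. Inhibit their production and the donor works again.

Malaria parasites need glucose to release male gametes, yet manage perfectly in glucose-free medium with the customary serum. The serum contains enough sugar to conceal the requirement.

What I take from both is that an addition looks feeble when the control has a private supply.

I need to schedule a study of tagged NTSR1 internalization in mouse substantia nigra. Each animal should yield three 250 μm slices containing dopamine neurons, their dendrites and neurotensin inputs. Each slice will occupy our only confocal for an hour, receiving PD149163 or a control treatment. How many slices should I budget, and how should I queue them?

The number depends on the effect size, and my tissue has a supply that could erode it. The neurotensin inputs are my equivalent of the ganglion or the serum. They probably discharge during slicing, so receptors move inward before their turn comes. Extra replicates would only measure the diminished effect more precisely.

So the queue will wait in 1 μM SR48692, from the 30-minute recovery at 33 °C through holding at room temperature. Each slice leaves the antagonist only when the confocal is free, for a drug-free baseline and then 10 μM PD149163, which acts clearly despite carryover. I will rotate the order of agonist, untreated and continuous-antagonist slices, start with about five per condition across several mice, and set final numbers from the variation in those protected slices.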